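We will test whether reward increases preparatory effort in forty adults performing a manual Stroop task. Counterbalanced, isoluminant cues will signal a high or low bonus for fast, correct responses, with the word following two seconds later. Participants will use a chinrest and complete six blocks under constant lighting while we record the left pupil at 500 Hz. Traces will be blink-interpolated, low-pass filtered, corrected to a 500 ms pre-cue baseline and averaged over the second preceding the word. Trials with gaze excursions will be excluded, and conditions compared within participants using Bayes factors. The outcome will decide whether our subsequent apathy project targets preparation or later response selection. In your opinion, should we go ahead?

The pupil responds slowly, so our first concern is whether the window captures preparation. When would participants actually prepare? Over six blocks they will learn that the word comes two seconds after the cue, and the economical strategy is to mobilize effort just beforehand. Add the pupil's lag, and reward might produce only a steeper final ramp, with little separation in size before the word. Our one-second average would blend that small gap with earlier samples, while the distant baseline would admit noise from drift.

The lighting and gaze controls protect us against artefacts, but cannot recover this lost signal. Nor can Bayes factors, which assess only the measure we give them. We risk abandoning preparation because we summarized it poorly.

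Measuring the ramp's steepness should be more sensitive, and a slope is unaffected by baseline subtraction. The same lag means that samples just after the word still mostly reflect what preceded it. We should therefore go ahead with dilation slope as the primary outcome and mean size as secondary. We will provisionally fit from 700 ms before to 300 ms after word onset, settling the start from the pooled trace before comparing rewards.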